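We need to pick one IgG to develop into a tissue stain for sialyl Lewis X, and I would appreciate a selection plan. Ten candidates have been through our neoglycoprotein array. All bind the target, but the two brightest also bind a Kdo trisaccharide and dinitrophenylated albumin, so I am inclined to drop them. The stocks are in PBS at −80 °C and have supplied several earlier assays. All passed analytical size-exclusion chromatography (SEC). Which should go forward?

Keep those two in contention for now. Both extra spots are known to attract IgG damaged by freezing without a stabilizer, and such samples can pass SEC. Your ranking may reflect freezer history.

1. Express the leading candidates again, including those two, and keep acid contact short during purification. Preparative SEC of old stock is a fallback. Do not expect an additive to undo existing damage.
2. Determine concentrations and save a never-frozen sample of each.
3. Most importantly, bring the rest to 0.2 M trehalose before freezing, using one part 1 M stock to four parts antibody, and allow for the dilution. Albumin at 1% protects too, but would hamper conjugating your stain. Keep one-use vials at −80 °C.
4. Array the never-frozen and thawed samples beside an identically handled antibody to a protein antigen. Use the two suspect spots as your quality readout.

If the extra signals vanish, rank on the new profiles. If they persist in fresh material while the control is clean, test for real cross-reactivity independently. Long-term protection is unproven, so recheck the winner's stored vials periodically.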